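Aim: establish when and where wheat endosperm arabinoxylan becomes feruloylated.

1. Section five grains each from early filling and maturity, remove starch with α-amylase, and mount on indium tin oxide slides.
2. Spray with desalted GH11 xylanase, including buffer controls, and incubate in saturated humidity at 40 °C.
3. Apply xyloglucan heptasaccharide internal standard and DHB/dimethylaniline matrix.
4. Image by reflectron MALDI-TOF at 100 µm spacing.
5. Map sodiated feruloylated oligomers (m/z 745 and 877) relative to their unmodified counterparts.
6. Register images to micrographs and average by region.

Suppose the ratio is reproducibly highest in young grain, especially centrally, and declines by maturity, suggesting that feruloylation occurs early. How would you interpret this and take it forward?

A peak at m/z 745 or 877 establishes a mass, and more than one xylan fragment fits it. Sodiated oligomers of four and five pentoses appear at 569 and 701, and ferulate adds 176.047. Glucuronic acid, however, adds 176.032. Separating the products requires a resolving power of roughly 50,000 or more, beyond typical reflectron imaging of tissue. GH11 can release glucuronylated oligomers, so an early glucuronoxylan population could produce this map without any change in ferulate.

Acetylation offers another route. Singly acetylated oligomers of five and six pentoses appear at 743 and 875, and their isotope peaks two units higher carry roughly a tenth of their intensity. This would matter if young endosperm were heavily acetylated, which strong peaks at those masses would suggest. Both alternatives depend on xylanase, so buffer controls cannot exclude them.

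Residual starch fragments are less troubling because their sodium adducts fall elsewhere, including 689 and 851. The internal standard and within-pixel ratios reduce the effects of uneven matrix deposition. Digestibility remains relevant, though: ferulate can cross-link as walls mature, removing it from the small soluble fragments even while it remains in the wall. A true decline in these ions need not mean that feruloylation has stopped.

For now, the result shows early, central enrichment of xylanase-released ions of uncertain identity. Misassignment is a serious risk, although early feruloylation remains plausible. Two checks should precede that claim. First, analyse digests of dissected young and mature regions by LC-MS/MS, distinguishing feruloylated species by retention, fragments and absorbance near 325 nm. Loss of the peaks in alkali would be insufficient, since acetates also hydrolyse. Second, if the assignment holds, measure alkali-released ferulate and its dimers per unit arabinoxylan in the same regions to test whether cross-linking explains the decline.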